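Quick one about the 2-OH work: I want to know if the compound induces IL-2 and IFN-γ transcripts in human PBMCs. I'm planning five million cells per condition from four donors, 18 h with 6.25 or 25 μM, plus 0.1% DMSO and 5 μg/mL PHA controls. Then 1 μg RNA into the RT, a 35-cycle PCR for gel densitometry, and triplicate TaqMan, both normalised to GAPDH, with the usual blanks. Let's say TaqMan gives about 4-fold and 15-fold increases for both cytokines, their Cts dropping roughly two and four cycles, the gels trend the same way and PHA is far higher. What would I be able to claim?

Each TaqMan cycle is roughly a doubling, so with equal RNA input, drops of two and four cycles mean about 4-fold and 16-fold more transcript before normalisation. If 2-OH lowered GAPDH, it could inflate your ratios, but the normalised values would then exceed those raw estimates. Yours match, so GAPDH is essentially steady.

You could claim that 2-OH raises IL-2 and IFN-γ mRNA in human PBMCs at 18 h, by about 4-fold at 6.25 μM and 15-fold at 25 μM relative to vehicle. That is concentration-dependent induction, supported by the gels and well below the PHA response. Plot the four donors individually alongside the mean.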